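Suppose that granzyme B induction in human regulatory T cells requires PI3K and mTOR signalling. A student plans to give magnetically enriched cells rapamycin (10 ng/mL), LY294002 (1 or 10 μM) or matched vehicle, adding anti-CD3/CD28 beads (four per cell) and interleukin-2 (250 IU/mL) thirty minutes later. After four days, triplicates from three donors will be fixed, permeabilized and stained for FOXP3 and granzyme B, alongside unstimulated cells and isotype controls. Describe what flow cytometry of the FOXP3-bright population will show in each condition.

Magnetic enrichment leaves some conventional T cells, and in humans these can express both FOXP3 and granzyme B after activation. Their FOXP3 is usually lower than that of activated regulatory cells, however, so the bright gate excludes most of them. To hide the inhibition, those remaining would have to be numerous and drug resistant, and conventional cells are themselves restrained by both inhibitors. The expected pattern therefore stands.

Unstimulated FOXP3-bright cells will contain little or no granzyme B, staining close to the isotype control. With beads, interleukin-2 and vehicle, a substantial fraction will become positive and the fluorescence intensity will rise clearly.

Rapamycin at 10 ng/mL is about 11 nM, enough to inhibit mTORC1 strongly, and it is present before stimulation begins. Granzyme B will stay low, near the unstimulated level. LY294002 inhibits PI3K half-maximally at roughly low micromolar concentrations, so 1 μM should give a modest or partial reduction, while 10 μM should prevent most of the induction.

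A FOXP3-bright population will remain identifiable with either drug, because interleukin-2 supports FOXP3 largely through STAT5. Inhibited cultures will probably contain fewer and smaller cells, but flow cytometry measures granzyme B per cell, so reduced expansion does not itself lower the readout. The size of the response will vary among donors, but the order should hold: vehicle highest, 1 μM LY294002 intermediate, and rapamycin and 10 μM LY294002 close to baseline.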